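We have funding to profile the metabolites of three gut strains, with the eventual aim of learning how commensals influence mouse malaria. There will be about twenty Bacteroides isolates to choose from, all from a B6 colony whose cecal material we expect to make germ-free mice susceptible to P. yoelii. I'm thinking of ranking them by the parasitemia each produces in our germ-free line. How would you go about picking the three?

Your shortlist depends on which mice do the ranking. A Bacteroides strain can leave germ-free mice resistant and still restore susceptibility in vancomycin-treated mice from a susceptible colony, so your proposed ranking could send the wrong strains for profiling.

Use the donor colony, provided that the drug makes it resistant and depletes your candidates. The regimen that works in Charles River mice begins with two weeks of vancomycin water at 0.25 g/L, made fresh weekly. Return the mice to plain water and gavage 200 µL of one isolate on each of eight days before infection. Make each day's inoculum by resuspending a 10 mL, 48-hour anaerobic culture in 1 mL of saline.

Keep one colony group untreated and give another only the antibiotic. Once you have confirmed that the second stays resistant, rank the isolates by how far they move parasitemia back toward the first. This identifies strains capable of contributing, which may differ from the colony's natural driver.

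Send the three strongest reproducible hits for metabolomics, even if they do nothing in germ-free animals.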